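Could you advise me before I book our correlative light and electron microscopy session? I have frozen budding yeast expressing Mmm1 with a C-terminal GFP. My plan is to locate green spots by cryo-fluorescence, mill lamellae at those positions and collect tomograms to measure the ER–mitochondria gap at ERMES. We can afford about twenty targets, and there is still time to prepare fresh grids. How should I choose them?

I would make fresh grids with a different reporter. In roughly a quarter of cells, C-terminally tagged Mmm1 forms spots that are away from mitochondria and have no detectable ERMES partners. Milling toward one wastes a target, and choosing the brightest spots is no proven safeguard.

1. Tag endogenous Mdm34 or Mdm12 at its C terminus, and add a mitochondrial matrix marker in another colour.
2. Inspect live cells first, covering their full depth in 0.2–0.3 µm steps.
3. On the grids, choose spots that border a mitochondrion in individual slices. Adjacency is enough because ERMES sits on the organelle's surface.
4. If you have to keep Mmm1, add the matrix marker anyway, ideally with a second tagged subunit. Verify every target, and record the fractions of spots rejected and cells affected.

Healthy growth on glycerol and the usual five or six spots per cell in glucose cannot validate any particular target. The frequency of stray spots is known only for W303, so estimate yours from the live stacks. Even a verified spot only suggests a contact, and the tomogram must show how the membranes are arranged.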